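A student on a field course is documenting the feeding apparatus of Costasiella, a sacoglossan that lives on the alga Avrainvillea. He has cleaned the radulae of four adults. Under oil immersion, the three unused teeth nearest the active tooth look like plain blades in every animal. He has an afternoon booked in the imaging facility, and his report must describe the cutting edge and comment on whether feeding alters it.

Examine both limbs of every radula by scanning electron microscopy, and give each tooth its own score.

Question 1. Why are three unused teeth insufficient?

Answer. In the related Elysia, smooth and denticulate teeth can share a radula without following age order, so a discarded tooth may reveal denticles that the active one lacks. Fine denticles can also escape light microscopy. The evidence for mixing is slight, and he must check Costasiella directly.

Question 2. What should he record?

Answer. With the radula on its side, he should count positions from the active tooth and image every visible, completed edge, including the entire descending limb. Each is denticulate, smooth after tilting, or unscorable through dirt, breakage or concealment. He then reports how many scorable teeth are denticulate, per limb and animal.

Question 3. What would finding both states mean?

Answer. The edge could not diagnose the species by itself, and both forms should be figured. Denticulate unused teeth and smooth used teeth across his adults would support wear. Feeding cannot explain smooth, fully formed unused teeth, and a scattered pattern leaves the cause open.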